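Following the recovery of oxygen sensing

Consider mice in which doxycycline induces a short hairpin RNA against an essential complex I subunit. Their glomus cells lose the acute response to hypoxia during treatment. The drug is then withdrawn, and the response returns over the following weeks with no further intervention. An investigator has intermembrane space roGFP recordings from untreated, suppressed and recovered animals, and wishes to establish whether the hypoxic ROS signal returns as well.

A targeted redox probe reports oxidation in its own compartment, without revealing where the oxidant was made. This matters when function is restored by a substitute enzyme. Yeast NDI1, for example, faces the matrix and can reverse the hypoxic fall in matrix ROS while producing a familiar intermembrane rise. Such a rescue calls for a matrix probe.

Here, recovery follows drug withdrawal alone. The cells resume making their own complex I, and no substitute enzyme has been introduced. The existing recordings are therefore suitable, and the conventional analysis applies.

Correct both excitation channels for background and calculate R = F400/F484. For every cell, subtract baseline R from the value reached during hypoxia, before oxygen is restored. A positive difference denotes oxidation. Verify that the ratio returns toward baseline and that the probe responds to 0.1 mM hydrogen peroxide. Then compare the three groups, allowing for variation between animals. A rise that disappears with suppression and reappears after withdrawal can be read as recovery of the native signal.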